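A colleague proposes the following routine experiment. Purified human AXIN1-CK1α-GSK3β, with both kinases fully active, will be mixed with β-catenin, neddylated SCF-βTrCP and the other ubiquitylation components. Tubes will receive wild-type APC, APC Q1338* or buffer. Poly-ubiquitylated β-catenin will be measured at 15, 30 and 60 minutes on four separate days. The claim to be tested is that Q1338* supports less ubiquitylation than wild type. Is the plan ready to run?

The AXIN1-kinase complex supports β-catenin poly-ubiquitylation without APC, and with fully active kinases wild-type APC adds only a moderate gain. That becomes a problem when someone needs to tell partial stimulation from none, because a partly active truncation shows no clear gain over buffer. Such a question calls for partial GSK3 inhibition in every compared reaction. The claim here is only that Q1338* falls below wild type, and fully active kinases are suitable for showing that. The plan can proceed as follows.

1. Check the concentration and integrity of both APC preparations, and use equal molar amounts, so that a shortfall cannot be blamed on adding less protein.
2. Prepare one master mix each day and divide it among the tubes. Match the volume of APC storage buffer throughout.
3. Keep the buffer reaction, which confirms that wild type stimulates. Include a tube without the AXIN1-kinase complex as the negative control, since leaving out APC does not stop the reaction.
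4. Start the reactions with ATP at staggered intervals, hold them at the same temperature, and quench aliquots in SDS sample buffer at the three planned times.
5. Run each day's wild-type and Q1338* samples on the same gel, and image within the detector's linear range.
6. Express poly-ubiquitylated β-catenin as a fraction of total β-catenin in each lane.
7. Compare Q1338* with wild type, paired by day, at a primary time point chosen beforehand. Report the difference with its confidence interval, and show the other times alongside it.

Expect Q1338* to fall slightly below wild type. If that difference is reproducible, state that the truncation supports less ubiquitylation than the full-length protein, which is exactly the claim proposed. Run the experiment as planned, with no inhibitor.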